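A band near 33 kilodaltons on a blot tells you that annexin A2, a protein on cultured endothelial cells, has been clipped. Inhibit the protease plasmin and the band barely changes. Yet plasmin does cut this protein. A second protease simply leaves a fragment of almost the same size.

Now take a fragment of the protein Alix, which grips its partner Gag in two places. A mutation can destroy one grip, and the two proteins will still be recovered together from a cell extract, because the other holds. In both cases we record an end result that has two sources, and so we miss the loss of one.

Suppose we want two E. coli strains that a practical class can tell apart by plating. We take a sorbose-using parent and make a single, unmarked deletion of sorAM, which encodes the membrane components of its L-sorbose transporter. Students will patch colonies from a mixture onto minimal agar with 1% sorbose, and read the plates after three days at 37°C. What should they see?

A patch of growth, like our band or our recovered complex, says nothing of how it arose. We have disabled one transporter, but the cell has other phosphotransferase systems with overlapping tastes, and these correspond to the second protease and the second grip. So both strains may well grow, and students would count mutants as parents.

In fact, a sorAM mutant can grow on 1% sorbose, probably through those systems. With the proteases we could block both, but here we have one deletion and no identified alternative. We therefore cut below the point where the routes join. Deleting sorE, the sorbose-1-phosphate reductase gene, abolishes growth on sorbose, although the evidence covers only one strain. Make that deletion in frame, confirm that washed cells fail to grow on sorbose over 72 hours, and test sugar sensitivity separately in broth with and without it. Since sorbose can inhibit this mutant, raise the class's mixture without it.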